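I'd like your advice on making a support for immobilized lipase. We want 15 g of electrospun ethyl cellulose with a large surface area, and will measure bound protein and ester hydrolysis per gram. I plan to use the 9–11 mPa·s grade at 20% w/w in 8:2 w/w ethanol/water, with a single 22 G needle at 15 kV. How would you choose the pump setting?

The customary way is to raise the feed until the cone misbehaves and then back off, which here strands you below 10 mL/h with little fiber. Your solution can spin badly from 10 to 30 mL/h and still run smoothly at 150, producing around 4 g in ten minutes.

It also gains nearly threefold in surface area over slow-spun fiber, with pores that probably form through evaporation and phase separation. The fibers are thicker and lose some strength. Your assay must show whether they bind more lipase.

Put the collector 20 cm directly beneath the needle, because pores develop better with downward spinning. Work in a fume hood near 25 °C and 40% humidity. Try 1, 30 and 150 mL/h for ten minutes each, whatever happens at 30, and watch for pump stalls. Then dry, weigh and image everything.

Should the fast deposit be damp or fused, confirm the formulation and try 100 mL/h before reverting to slow feed. Only brief runs are known to work, so with a stable jet and about 80% yield of separate, beadless fibers, lengthen the next run under supervision.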